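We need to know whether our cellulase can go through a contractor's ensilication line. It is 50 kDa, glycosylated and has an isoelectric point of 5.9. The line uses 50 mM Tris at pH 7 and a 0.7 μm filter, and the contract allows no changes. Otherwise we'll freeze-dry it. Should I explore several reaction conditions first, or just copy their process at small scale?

Judging a candidate under one borrowed condition usually risks underrating it, since its best performance may lie elsewhere. That could well happen here. Acidic proteins can yield virtually no filterable powder in Tris, probably through poor attraction to silica, even when 50 mM glycine at pH 7.4 would capture nearly everything.

But this misleads only if you read the result as the best that the enzyme can do. You are asking about a process that cannot change, and success in another buffer wouldn't alter your decision.

Copy their process, including the filter, and measure how much protein is retained. If little is, record the cellulase as unsuitable for that line and freeze-dry it.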